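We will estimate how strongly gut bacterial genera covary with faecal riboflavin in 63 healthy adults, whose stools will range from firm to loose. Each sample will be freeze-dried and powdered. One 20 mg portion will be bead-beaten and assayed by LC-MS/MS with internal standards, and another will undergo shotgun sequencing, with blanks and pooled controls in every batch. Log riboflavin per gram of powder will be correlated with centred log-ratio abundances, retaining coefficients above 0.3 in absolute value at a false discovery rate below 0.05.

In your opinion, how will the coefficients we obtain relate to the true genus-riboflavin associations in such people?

Freeze-drying removes water before weighing, so riboflavin is expressed per gram of solids, and centred log-ratios are likewise unaffected by dilution. Loose stools therefore cannot create correlations simply by being wetter. Transit time may still influence both bacteria and riboflavin, but that is real covariation in these people, which is what you aim to estimate.

Your coefficients should therefore reflect the true associations, with a sampling uncertainty of roughly ±0.2 to 0.25 (95% interval) for 63 adults. Those retained should mostly have the correct sign, although, as with any threshold, their sizes will tend to be overstated and weaker associations will be missed. Report them with intervals, as associations rather than evidence of riboflavin production.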